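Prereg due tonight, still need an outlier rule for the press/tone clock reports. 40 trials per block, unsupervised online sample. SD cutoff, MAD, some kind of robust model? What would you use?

I'd use a MAD rule that spares reports near the other event. People sometimes time the wrong event, mimicking binding, and trimming can miss those errors while deleting real, intermittent binding. With 40 trials, a few wild reports can inflate the SD enough to hide themselves. A mixed model with Student-t errors also handles wild reports, but I wouldn't commit to an untested one tonight.

You could register this:

- Judgment errors (reported minus actual time) will be wrapped to within half a clock revolution either side of zero.
- We will remove trials with no report, a loss of window focus, or a logged tone delay more than 50 ms from its target.
- Within each participant and condition, we will then remove, in one pass, errors more than 3 scaled MADs (raw MAD times 1.4826) from the median, and average the rest. In operant blocks, the retained range will extend to 3 scaled MADs beyond the other event's baseline-predicted position.
- Participants will be excluded and replaced if they fail the audio check, retain fewer than 30 of 40 trials in any block, or have a scaled MAD above 300 ms in any block.
- As a sensitivity check, we will repeat the main analysis using block medians without MAD trimming.
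- We will compare no-binding, wrong-event mixture and causal-inference models of each person's trials, reporting wrong-event rates and results with and without people favouring the mixture by at least 2.5 AIC.

The participant rule matters online because someone clicking at random has such a large MAD that none of their trials get flagged. The 300 ms limit is a judgment call, but on a 2560 ms clock random clicking gives about 950 ms, while attentive people are usually under 150 ms. Avoid excluding on the size or direction of binding, since that is your outcome.

Check the scaling in your code, because R's mad() applies it by default, whereas SciPy's median_abs_deviation needs scale="normal". If you have pilot data, run the rule before submitting. It should remove a few percent of trials, and if it takes much over 5%, I'd loosen it to 3.5.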